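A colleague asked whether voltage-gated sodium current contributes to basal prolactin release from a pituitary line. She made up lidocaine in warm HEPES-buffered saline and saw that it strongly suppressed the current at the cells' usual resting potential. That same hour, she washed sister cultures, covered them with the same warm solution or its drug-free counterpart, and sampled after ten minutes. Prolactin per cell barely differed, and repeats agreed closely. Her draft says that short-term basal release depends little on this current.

Her reading is sound. Nulls like this become suspect when a concentration chosen in saline is used in culture medium, which can rapidly reduce a blocker's effect even when it contains no serum. Block then needs remeasuring with the incubated medium. Her cells, though, spent their ten minutes in the very solution she had just shown to suppress the current, so that concern does not apply. She needs neither further calibration nor a higher dose. She should report the treated-to-control ratio with its confidence interval, show the recordings alongside it, and keep her conclusion.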